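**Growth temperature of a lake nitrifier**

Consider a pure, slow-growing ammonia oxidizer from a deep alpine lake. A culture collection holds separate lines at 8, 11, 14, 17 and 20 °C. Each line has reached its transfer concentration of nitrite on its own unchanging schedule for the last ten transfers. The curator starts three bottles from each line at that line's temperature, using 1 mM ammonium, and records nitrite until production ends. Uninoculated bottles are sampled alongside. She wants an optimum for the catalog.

The ordinary comparison of batch growth rates is appropriate here. That comparison can mislead when cells have just been moved from a common stock to warmer conditions. A batch spans only a few doublings, and a cold-adapted organism may start quickly at a temperature where it later fades. In that case, rates must hold through at least three passages before they are trusted.

The curator's lines have already kept a steady pace through ten transfers, and each was measured at its own temperature. Her bottles therefore show sustained growth, and she can analyze them directly.

1. Inspect the uninoculated bottles for background changes in nitrite, and check volumes for evaporation. This matters most in the longest incubations.
2. Plot the natural logarithm of nitrite against time for every bottle, including the measured day-zero value carried in with the inoculum.
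3. Select the straight portion of each plot, leaving out any lag and the plateau as ammonium runs out.
4. Fit a line to that portion. Its slope estimates the specific growth rate μ, and the doubling time is ln(2)/μ.
5. Calculate the mean and standard deviation of the three slopes at each temperature.
6. Compare final nitrite with the ammonium supplied, allowing for carryover, and note any incomplete oxidation.
7. Report the temperature with the highest mean rate as the optimum. If neighboring temperatures cannot be distinguished given the scatter among bottles, report a range.

The catalog entry should give the medium, state that rates were derived from nitrite, and mention that the 3 °C spacing limits precision. If 20 °C is fastest, it should be described as the best temperature tested, since the peak has not been bracketed. No further passages are needed to rank these five temperatures.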